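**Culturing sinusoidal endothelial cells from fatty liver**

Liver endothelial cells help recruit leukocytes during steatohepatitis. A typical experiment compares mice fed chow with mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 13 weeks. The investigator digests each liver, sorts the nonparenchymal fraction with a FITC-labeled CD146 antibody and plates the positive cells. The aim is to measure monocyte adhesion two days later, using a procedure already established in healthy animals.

The customary approach relies on clean instruments and filtered solutions, which exclude only bacteria arriving from outside the tissue. CDAHFD livers appear to contain bacteria translocated from the gut, and can yield contaminated cultures repeatedly while chow cultures remain clean. The precautions below come from stellate cell isolation. Endothelial cells share the same starting digest, but their tolerance of this treatment must be checked.

Begin with a pilot consisting of a diet animal, a chow animal and a well of buffer alone. Examine all three daily. If only the diet culture grows bacteria, suspect the liver and assess it by 16S qPCR.

Supplement every solution after the initial EGTA perfusion with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. This includes the digestion, wash, gradient, staining and sorting buffers. Continue antibiotics in culture, because treatment reduces bacteria without guaranteeing sterility. Expose chow cells equally, and remember that residual bacterial products may themselves increase adhesion.

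For digestion, start with 375 U/mL collagenase I and 2 U/mL dispase, delivering 50 mL at 6 mL/min. Incubate the minced tissue at 37°C for 25 minutes, centrifuge for 15 minutes at 600 g and discard the fat. Wash in PBS before the density gradient, and verify that the sorting antigen survives digestion.

Next, replace FITC with a far-red label and include an unstained diet sample. Fibrosis in this model does not simply empty stellate cells of droplets. The digest contains large, fragile, droplet-laden cells, apparently stellate, that emit green light under 488 nm excitation and could enter a FITC gate. Exclude them by their combined blue and green autofluorescence, using chow cells as the reference.

Finally, complete the sort on the same day and count viable cells manually. Stain a sample for desmin, CD45 and F4/80 to detect stellate cell and macrophage carryover before interpreting adhesion.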